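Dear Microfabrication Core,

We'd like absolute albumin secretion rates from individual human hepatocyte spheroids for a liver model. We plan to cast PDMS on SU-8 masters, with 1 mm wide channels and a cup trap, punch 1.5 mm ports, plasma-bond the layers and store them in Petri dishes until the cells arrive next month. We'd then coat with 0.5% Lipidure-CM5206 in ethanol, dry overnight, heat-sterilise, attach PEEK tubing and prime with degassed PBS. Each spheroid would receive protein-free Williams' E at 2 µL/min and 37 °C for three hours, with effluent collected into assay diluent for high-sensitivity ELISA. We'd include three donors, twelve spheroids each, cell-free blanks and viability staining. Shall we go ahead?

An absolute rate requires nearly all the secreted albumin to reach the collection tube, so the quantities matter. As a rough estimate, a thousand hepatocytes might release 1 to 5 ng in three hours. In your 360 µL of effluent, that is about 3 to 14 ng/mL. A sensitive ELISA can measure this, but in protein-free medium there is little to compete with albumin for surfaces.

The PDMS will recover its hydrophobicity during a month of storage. Will Lipidure dried from ethanol stay on such a surface through three hours of flow? It is held only physically, and silicone offers a poor grip because its surface is mobile and low in energy. Ethanol hardly swells PDMS, so the polymer probably sits on top without becoming entangled. The film could be patchy or wash away, and I would not assume that it blocks anything.

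Exposed PDMS can bind on the order of 100 ng of protein per square centimetre, far more than a spheroid's whole output. Secretion could therefore be badly understated. Diluent protects only what arrives, and neither blanks nor viability staining would show the loss.

I would change the coating solvent first. Chloroform swells PDMS, which should let the chains enter and be caught as it evaporates, so apply the 0.5% polymer from roughly 1:9 ethanol/chloroform in a fume hood. Dry until the chip regains its shape and stops losing mass. Since better anchoring is only an expectation, commit spheroids only once a few ng/mL of albumin passes almost fully through a sterilised chip and its PEEK tubing under your planned conditions.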